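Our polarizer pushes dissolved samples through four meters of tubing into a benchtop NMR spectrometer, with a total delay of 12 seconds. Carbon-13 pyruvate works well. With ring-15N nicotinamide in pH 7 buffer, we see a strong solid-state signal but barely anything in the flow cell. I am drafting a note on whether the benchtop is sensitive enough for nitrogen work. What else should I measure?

A verdict of poor sensitivity would blame the detector for polarization probably lost in the tubing. Neutral ring-15N nicotinamide relaxes in roughly 2.5 s at low field, so about 1% survives your delay, whether it is pumped or carried.

Repeat the run at pH 12–13. The lifetime continues to lengthen far beyond the ring pKa of 3.35, so mildly basic buffer gives only part of the benefit.

After confirming that the line and cell withstand hot alkali, dissolve in ordinary water with 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, brought to pH 13. Keep base away from the stock, which would hydrolyze. Check for pH 12–13 at the outlet, then acquire near 300 ppm without adding acid. There should be no need for magnets along the line or a protective additive. D2O will not fix the neutral run and tends to do worse in base.

The evidence is narrow and results differ among groups, so run both pH conditions at the same delay before judging your instrument.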